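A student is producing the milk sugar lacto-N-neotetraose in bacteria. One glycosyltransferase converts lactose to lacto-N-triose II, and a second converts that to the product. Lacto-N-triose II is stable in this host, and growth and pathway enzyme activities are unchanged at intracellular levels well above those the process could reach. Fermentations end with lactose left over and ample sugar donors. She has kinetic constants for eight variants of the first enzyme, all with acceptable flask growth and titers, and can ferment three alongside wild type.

**Question 1. When would a much slower variant deserve one of her runs, and does that apply here?**

It would deserve one if the enzyme made something reactive, such as an aldehyde, that could injure cells or cycle wastefully back to substrate at fermenter flux. Lower activity can then improve production while showing no benefit in flasks. Her intermediate is stable and leaves both cells and enzymes unharmed, so she has no such reason to reserve a run.

**Question 2. How should she choose?**

She should favor speed, as usual. For each variant she calculates v = kcat × S/(Km + S) across likely lactose concentrations S, and also compares kcat/Km because the concentration in the cell is uncertain. The three most active go forward, with flask titer breaking ties.

**Question 3. How will she know whether the choice paid off?**

She follows lactose, intermediate, product, and biomass against the control, then replicates any gain and confirms it in fed-batch. If only the intermediate rises, she should turn to the second transferase.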